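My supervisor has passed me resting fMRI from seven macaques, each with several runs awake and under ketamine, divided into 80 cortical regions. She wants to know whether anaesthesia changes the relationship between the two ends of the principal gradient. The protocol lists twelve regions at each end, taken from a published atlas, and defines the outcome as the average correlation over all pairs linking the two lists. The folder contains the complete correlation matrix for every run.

A rushed answer would count every run as an independent observation and give an interval that is too narrow. I have seven animals, so I need seven paired differences.

The mention of gradients, anaesthesia and 80 regions also makes me pause over settings. When the outcome is the range of a diffusion embedding fitted to each scan, keeping 10% of connections and applying normalized angle can miss a contraction. For that job I would specify cosine in advance and also run normalized angle at 10%, 50% and 90% density.

Here, however, the gradient only supplies two fixed lists of regions. My outcome comes straight from complete correlation matrices. No rows are pruned, no kernel is applied and nothing is embedded, so those choices cannot conceal a state difference. The ordinary paired analysis is right.

I will start by checking that the atlas labels match the matrix order and that both states received the same preprocessing and motion exclusions.

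For each run, I will extract the 144 correlations linking the two lists, including weak and negative values. I will apply Fisher's transformation, z = arctanh(r), and average them.

Next I will average runs within each animal and state, then subtract the awake value from the ketamine value. I will plot all seven pairs to see whether one animal dominates, and check whether the differences follow head motion.

If the differences look reasonably well behaved, I will use a paired t-test, with t equal to their mean divided by s/√7, where s is their standard deviation. That has six degrees of freedom. The 95% interval is the mean plus or minus 2.447 times s/√7.

Finally, I will report the estimate and interval as a change in coupling between the two predefined sets of regions, just as the protocol intends.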